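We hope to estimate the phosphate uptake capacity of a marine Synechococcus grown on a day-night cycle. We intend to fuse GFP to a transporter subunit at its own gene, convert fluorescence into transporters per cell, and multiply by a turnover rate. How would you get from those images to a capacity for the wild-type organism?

Such counts come from dividing an engineered cell's fluorescence by the brightness of one GFP, so they describe the engineered strain. In constantly lit Synechococcus elongatus, some proteins bearing C-terminal mNeonGreen-3xFLAG are roughly halved in abundance. Your organism, tag and lighting differ, so that is grounds for checking and supplies no correction factor.

Harvest matched tagged and wild-type replicates at the same hour. Quantify transporter peptides shared by both strains using mass spectrometry, relative to total protein. Unless the tagged-to-wild-type ratio is close to one, divide your count by it before multiplying by turnover.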